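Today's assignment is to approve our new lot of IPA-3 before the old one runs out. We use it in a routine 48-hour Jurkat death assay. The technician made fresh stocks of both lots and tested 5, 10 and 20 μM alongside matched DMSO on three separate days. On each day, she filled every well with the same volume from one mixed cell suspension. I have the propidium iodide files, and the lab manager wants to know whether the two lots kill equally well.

Can I compare these curves by the concentration added to the medium? That goes wrong when the cultures differ in how much IPA-3 they accumulate. One line may take up less than another, and a sparse culture can load more drug into each cell than a crowded one. In those comparisons I would need the drug's fluorescence, corrected for cell volume, to interpret a shift.

Here, each day's wells came from a single suspension in equal volumes. Both lots met the same cells at the same density, so neither source of variation can separate them. Nominal concentration is the right axis, and I can do an ordinary paired lot comparison.

1. Before opening the results, I will agree with the manager on the largest acceptable difference, based on the assay's usual variation.

2. I will apply the same gates to both lots, excluding debris and doublets while keeping shrunken dead cells.

3. I will check that each day's DMSO wells meet our normal viability requirement.

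4. I will average technical replicates and plot percentage death against dose for each lot, keeping the days separate. Three doses will not support a precise half-maximal concentration, so I will compare the points directly.

5. At each dose, I will calculate new-lot death minus old-lot death within each day, then find the mean difference and its confidence interval across days.

6. I will approve the lot if those intervals lie inside the agreed margin. If they are too wide to decide, I will request more repeats. If there is a clear shift, I will check stock preparation and contact the supplier.

PIR3.5 would need checking in Jurkat if I were using it to argue specificity, since it is itself lethal to certain lines. It plays no part in this calculation. My report will simply state whether the new lot can replace the old one in this assay.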